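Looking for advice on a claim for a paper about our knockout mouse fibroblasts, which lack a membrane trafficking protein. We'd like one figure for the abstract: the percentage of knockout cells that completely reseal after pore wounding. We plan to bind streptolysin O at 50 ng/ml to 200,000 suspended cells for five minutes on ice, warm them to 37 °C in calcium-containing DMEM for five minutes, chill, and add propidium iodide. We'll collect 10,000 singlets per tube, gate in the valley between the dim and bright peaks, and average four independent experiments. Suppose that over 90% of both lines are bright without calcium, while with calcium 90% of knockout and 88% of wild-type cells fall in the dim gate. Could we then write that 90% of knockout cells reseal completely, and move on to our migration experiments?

Your dim cells could simply have escaped wounding, so I would start with the toxin. Over 90% are bright without calcium, though, and streptolysin O binding does not need calcium, so that explanation largely fails. The same control shows that the dye stains permeable cells under your conditions.

On warming, a wounded cell can reseal, stay open, partly reseal or disintegrate. Those that disintegrate drop out as debris, and collecting 10,000 singlets hides the loss. Five minutes with calcium may destroy very few, but your percentage describes only the cells recovered.

Partial resealing is the more serious problem. A cell that removes most of its pores admits only a little propidium iodide after chilling, whereas an open cell can be orders of magnitude brighter than background. A cell with a residual leak can therefore be several times brighter than an intact one and still fall below the valley. The entire knockout dim peak could shift upward while the gate still reads 90% against 88%, although results on such shifts differ between laboratories. I can't say that it will, but slower or incomplete pore removal is a plausible result of losing a trafficking protein. Averaging four experiments would not expose it, and your calcium-free tubes define only what open cells look like. Nothing in the design defines fully sealed.

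So I am confident that these numbers alone would not support "reseal completely". In the same four experiments, include toxin-free cells of each line with identical calcium and dye exposure, and compare the position of each wounded dim peak with its own baseline. Add counting beads to those tubes and the wounded ones to check recovery. Plan to write that "90% of knockout cells regained low propidium iodide permeability within five minutes, compared with 88% of wild type", and move on to migration once neither peak position nor recovery shows a knockout deficit.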